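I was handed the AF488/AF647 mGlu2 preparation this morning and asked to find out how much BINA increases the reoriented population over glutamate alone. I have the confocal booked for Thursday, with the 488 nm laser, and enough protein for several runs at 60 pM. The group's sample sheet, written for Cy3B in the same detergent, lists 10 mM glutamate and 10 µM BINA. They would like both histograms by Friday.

Most people would start by following the sheet. But BINA raises the fluorescent background under blue excitation, and I cannot subtract my way back to bursts lost in noise. I'll use 1 µM, from a tenfold weaker stock, with the same 10 mM glutamate. That should let bursts stand out while still giving full reorientation. The warning rests on a qualitative observation from a single setup, so I'll look at buffer with and without BINA first. I'll also check that our Cy3B reorientation sensor gives equal active fractions at both doses.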